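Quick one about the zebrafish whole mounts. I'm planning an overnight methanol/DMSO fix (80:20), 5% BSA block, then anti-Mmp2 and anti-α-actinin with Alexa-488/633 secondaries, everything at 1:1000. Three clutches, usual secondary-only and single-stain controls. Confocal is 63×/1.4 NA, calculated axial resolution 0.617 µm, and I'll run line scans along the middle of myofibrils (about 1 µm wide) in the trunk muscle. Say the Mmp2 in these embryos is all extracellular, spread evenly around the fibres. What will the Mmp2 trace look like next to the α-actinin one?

A misleading result here would be Mmp2 appearing inside sarcomeres despite clean controls. Secondary-only and single-stain samples test background and bleed-through, but cannot reveal real surface fluorescence blurring into the optical section. An axial resolution of 0.617 µm is close to the myofibril width, and it will worsen with depth in the trunk.

However, the Mmp2 surrounds the whole fibre, which is typically several micrometres or more across and contains many myofibrils. Only peripheral myofibrils should collect much surface light. Moreover, blurring an even coat raises the baseline but cannot create a repeating pattern along the scan.

False banding would need a periodic source. T-tubules could provide one, since they open to the extracellular space and lie at the Z-lines in zebrafish. That would require Mmp2 to enter them, survive fixation and stain appreciably there, which goes beyond the even surface distribution supposed.

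The Mmp2 trace should therefore be low and essentially flat, beside sharp α-actinin peaks at the Z-discs roughly every 2 µm. Its baseline may be higher near the fibre surface and rise where the line approaches a myoseptum, but it should show no regular peaks either in or out of phase with α-actinin.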